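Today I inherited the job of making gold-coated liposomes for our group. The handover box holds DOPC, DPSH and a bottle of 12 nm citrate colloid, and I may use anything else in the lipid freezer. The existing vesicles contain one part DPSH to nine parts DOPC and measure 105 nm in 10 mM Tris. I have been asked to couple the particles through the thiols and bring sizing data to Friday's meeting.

My instinct is simply to mix them, but can the surfaces meet? DPSH has a negative phosphate, citrate gold is negative too, and this buffer screens poorly. The particles would be repelled before bonding, so I need positive vesicles first.

I will check the zeta potential, then rebuild them with 65:25:10 DOPC, DOTAP and DPSH by mass. Once they read positive, I will stir them into the colloid for two hours. For Friday, I want an increased Z-average and one narrow peak, with a thiol-free control before I claim anything covalent.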